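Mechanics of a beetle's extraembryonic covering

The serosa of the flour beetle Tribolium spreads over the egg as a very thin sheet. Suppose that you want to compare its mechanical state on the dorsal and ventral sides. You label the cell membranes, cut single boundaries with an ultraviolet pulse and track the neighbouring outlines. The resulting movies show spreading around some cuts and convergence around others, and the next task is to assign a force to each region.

Before assigning forces, find out what lay under each target. In a flat sheet, nuclei may sit beneath boundaries and within reach of the pulse, and a membrane label does not directly show damage to them. In the fly amnioserosa, nuclear hits are associated with outward motion that imitates tension where cuts otherwise give inward motion. That correlation comes from one tissue, so test it in the beetle.

Add a histone marker in a contrasting colour and use practice shots to gauge the width and depth of damage. Collect a stack through the nuclei just before every cut. If all nuclei lie well outside the damaged zone, read recoil normally. Otherwise, place your measurement cuts clear of them, remembering those of adjacent cells, and place a comparison group directly over them.

Judge nuclear injury from a second stack without knowing how the tissue moved. Measure displacement over the first five seconds, counting vectors within 90° of the direction to the cut as inward, and tabulate direction against injury. Compare regions using only cuts with intact nuclei. The spreading in the original movies remains unexplained until this is done.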